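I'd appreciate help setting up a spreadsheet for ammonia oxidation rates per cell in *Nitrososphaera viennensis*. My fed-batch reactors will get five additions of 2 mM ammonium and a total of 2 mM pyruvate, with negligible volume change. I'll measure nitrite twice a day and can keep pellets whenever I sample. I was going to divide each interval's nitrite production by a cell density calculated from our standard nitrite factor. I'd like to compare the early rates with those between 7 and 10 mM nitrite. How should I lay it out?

Keep those pellets, because the denominator needs its own measurement. On your feeding scheme, expect cells to stop increasing at around 6 mM nitrite, near 2 × 10⁸ per mL, while they go on oxidizing ammonia. The standard factor would keep adding cells on paper. By the end, your rates could be roughly 40% too low, which would create or exaggerate a decline in activity.

1. Pellet a known volume at both ends of every interval you want to compare, sampling most closely from about 5 mM nitrite onward.
2. Extract DNA and calibrate it against 16S qPCR. Calculate cells per mL as femtograms of DNA per mL of culture divided by 3.4.
3. Give time, nitrite and measured cells separate columns, and plot cells against nitrite. Early points should rise by about 3.4 × 10⁷ cells/mL per mM. Mark where they flatten.
4. For each short interval, average the starting and ending cell densities.
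5. Calculate the rate in fmol per cell per hour as (nitrite increase in mM × 10⁹) ÷ (mean cells per mL × hours).
6. Calculate rates separately for each reactor, and summarize the intervals before and after the flattening separately.

For illustration, suppose nitrite went from 8 to 9 mM in 24 hours at a measured 2 × 10⁸ cells/mL. The rate would be about 0.21 fmol per cell per hour. The nitrite factor would assume about 2.9 × 10⁸ cells/mL and return only 0.14.

If you want the late samples to represent growing cells, first try 5 mM total pyruvate, or 1 mol per 2 mol of ammonium. Whether this alone keeps a fed-batch growing is still open, and your cell measurements will tell you. With either recipe, divide by measured cells in both periods, and describe any interval with a flat cell count as oxidation without net growth.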